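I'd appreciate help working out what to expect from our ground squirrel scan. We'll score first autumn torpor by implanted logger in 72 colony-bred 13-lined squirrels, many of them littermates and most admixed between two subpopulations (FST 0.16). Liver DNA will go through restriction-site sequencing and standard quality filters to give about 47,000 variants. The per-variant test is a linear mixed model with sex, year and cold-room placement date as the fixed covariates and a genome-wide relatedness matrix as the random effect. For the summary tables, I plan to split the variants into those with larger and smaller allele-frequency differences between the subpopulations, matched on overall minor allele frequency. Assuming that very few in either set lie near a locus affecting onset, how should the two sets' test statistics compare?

With an FST of 0.16 and no ancestry term among the fixed covariates, the thing to consider is whether the relatedness matrix handles the structure by itself. If onset differs with ancestry, an uncorrected test would inflate the more differentiated variants most.

Here the matrix should be enough. About 47,000 variants will measure both ancestry and sibship well, and the ancestry axis will be among the matrix's leading components, so the model discounts associations that simply follow it. Appreciable inflation would need something like variants differentiated far beyond the genome-wide pattern, together with a strong ancestry effect on onset. Splitting ordinary variants into higher and lower sets gives no reason to expect that, and admixture further loosens their ties to overall ancestry.

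The two sets should therefore have very similar, essentially null distributions, with roughly uniform p-values, a median one-degree-of-freedom chi-square near 0.45, inflation factors near 1 and about 5% of tests below 0.05. Expect small differences, especially in the tails, because linked variants are not independent.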